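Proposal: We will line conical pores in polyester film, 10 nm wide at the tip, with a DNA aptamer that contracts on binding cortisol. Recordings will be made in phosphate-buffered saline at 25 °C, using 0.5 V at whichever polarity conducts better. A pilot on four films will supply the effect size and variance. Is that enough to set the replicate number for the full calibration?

Review: The effect size will come from one operating condition, although binding may alter two things that govern the readout. Where such influences oppose each other, a large molecular change leaves a small net signal.

Here contraction concentrates the DNA's charge, which increases the larger current and decreases the smaller. It probably also hinders ion movement through the layer, decreasing both. Your pilot could therefore measure a near cancellation and call for an absurd number of films.

In aptamer-coated pipettes, the response belongs on the low-current branch, where the effects add. I suspect the same for polyester, so have the pilot record full sweeps at every concentration, with a scrambled-sequence control, and compare polarities. If the smaller current falls as expected, calculate replicates from its fractional change.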